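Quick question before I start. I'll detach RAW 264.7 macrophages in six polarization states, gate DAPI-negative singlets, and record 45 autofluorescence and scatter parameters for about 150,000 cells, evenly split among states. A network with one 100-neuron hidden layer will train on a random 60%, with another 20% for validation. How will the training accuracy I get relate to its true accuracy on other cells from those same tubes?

The main difference between your training cells and other cells from those tubes is that the network has been fitted to the former, including some of their noise. That makes training accuracy optimistic on average. However, 45 inputs, 100 hidden neurons and six outputs give about 5,200 parameters against 90,000 training cells, or roughly 17 cells per parameter. A large gap would require extensive memorisation, for which this network has limited capacity, especially if you stop training when validation loss stops improving.

The other thing to consider is that each state may carry a signature of its tube, such as detachment stress, waiting time or instrument drift. The network could learn those signatures along with polarization. For your question, though, they are shared by both sides of the comparison, because a random split samples the same tubes and the same acquisition. They could inflate accuracy relative to a fresh experiment, but would not widen the gap you are asking about. That holds for cells passing the same gates under the same conditions, rather than leftovers rerun hours later.

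Expect training accuracy to be slightly higher than the true accuracy on other cells from those tubes, probably by a fraction of a percentage point to about two points as a rough estimate, and least when the states separate cleanly. Your untouched 20%, about 30,000 cells, will estimate that true accuracy to within roughly half a point at 95% confidence, so report that figure. With a gap this small, sampling noise could even put the test score marginally above the training score.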